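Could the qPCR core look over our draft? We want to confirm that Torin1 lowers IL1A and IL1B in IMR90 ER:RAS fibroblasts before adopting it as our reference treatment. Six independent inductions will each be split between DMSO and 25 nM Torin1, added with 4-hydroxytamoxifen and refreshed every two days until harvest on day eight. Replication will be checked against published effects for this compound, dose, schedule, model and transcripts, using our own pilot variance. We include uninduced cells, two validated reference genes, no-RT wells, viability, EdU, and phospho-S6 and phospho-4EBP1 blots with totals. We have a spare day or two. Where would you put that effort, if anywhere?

Torin1 changes more about a fibroblast than its cytokine expression. It reduces growth and protein synthesis, so treated wells may yield fewer cells and less RNA, and I wonder whether that alone could look like lower IL1A and IL1B. Normalisation handles differences in input, provided the references hold steady, and there are two validated reference genes here. Cell loss through toxicity would show in the viability measurement, while the no-RT wells cover genomic DNA, which matters most when transcripts are scarce.

Because the drug arrives with the 4-hydroxytamoxifen, the two arms might also differ in how they enter senescence. EdU and the uninduced cells will show whether the vehicle arm arrested and whether treated cells kept cycling. Torin1 can itself slow proliferation, so EdU cannot prove that the two arrested states are identical. That would matter for a claim about mechanism, but a reference treatment only has to lower these transcripts reliably on this schedule.

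Induction strength will vary from one run to the next, but splitting each induction between DMSO and Torin1 puts that variation on both sides of each pair. Refreshing both arms every two days likewise matches solvent exposure and the removal of secreted cytokines, which could otherwise feed back on IL1 expression. If the transcripts fail to fall, the phospho-S6 and phospho-4EBP1 blots will show whether the drug inhibited its target, and the uninduced cells will show whether there was a response to suppress.

The remaining comparison is with the expected effect. A benchmark borrowed from another inhibitor, dose or readout could make a sound experiment look like a failure. This one matches the compound, dose, schedule, model and transcripts, and the variance comes from your own pilot, so I have no reason to think the six paired inductions are being judged against the wrong standard.

An extra dose series or a secreted protein assay would answer questions you are not asking. I would put the spare day or two into other work and start the inductions with the protocol unchanged.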